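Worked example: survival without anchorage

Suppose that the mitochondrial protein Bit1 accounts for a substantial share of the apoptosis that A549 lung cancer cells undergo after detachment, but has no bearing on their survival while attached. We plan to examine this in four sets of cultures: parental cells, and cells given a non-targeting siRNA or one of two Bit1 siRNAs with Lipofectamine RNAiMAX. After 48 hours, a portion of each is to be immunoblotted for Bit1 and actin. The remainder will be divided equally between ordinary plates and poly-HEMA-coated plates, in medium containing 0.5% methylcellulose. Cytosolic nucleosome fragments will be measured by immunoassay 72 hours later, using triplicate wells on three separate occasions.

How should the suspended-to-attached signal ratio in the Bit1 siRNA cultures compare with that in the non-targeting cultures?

The immunoassay responds to histone-bound DNA fragments recovered from the cytosol, so its signal depends on how many cells are fragmenting their DNA while their membranes are still intact. Attached cells will multiply more over 72 hours, and some suspended cells that die early will leak their fragments into the medium. The ratio is therefore an index of detachment-induced death and not a percentage of cells killed. These effects apply to every set of cultures, however, and the attached denominator should be similar throughout if Bit1 has no bearing on attached survival. Leakage could compress a difference, but erasing it would require death to be largely over before harvest, which is unlikely in cells as tolerant of suspension as A549.

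Transfection stress or silencing of unintended genes could also alter fragmentation. To imitate the predicted result, such an effect would have to lower the ratio with both Bit1 sequences but not with the non-targeting one. That is unlikely for two independent sequences. The parental cultures reveal any effect of delivery, and the attached wells reveal toxicity that would lower the ratio by inflating its denominator.

Knockdown might also fade, since the blot is taken at 48 hours and the assay ends at 120 hours. Efficient siRNA silencing usually lasts several days, though, and slowly dividing suspended cells dilute it little. Some recovery would weaken the effect without reversing it. If Bit1 played no part, all four ratios should be similar despite a convincing blot.

Under the stated supposition, both Bit1 siRNAs should give a lower suspended-to-attached ratio than the non-targeting siRNA, which should resemble the parental cells. The fall should come from a smaller suspended signal, with attached signals roughly unchanged. The ratio need not drop to one, because residual Bit1 and other death pathways remain.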